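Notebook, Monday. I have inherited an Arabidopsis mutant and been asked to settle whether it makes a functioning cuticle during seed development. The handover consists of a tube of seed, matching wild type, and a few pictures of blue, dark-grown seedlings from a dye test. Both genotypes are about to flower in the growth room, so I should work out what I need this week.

Repeating those pictures would be easy, but they show plants days after germination. Rapid elongation might break a cuticle that held perfectly well in the seed. I need to stain embryos.

Which embryos is the crucial choice. The cuticle looks continuous at heart stage, yet wild-type permeability only begins to decline around mid torpedo and goes on declining. If I sample early, my control will be blue too. I want embryos that fill the seed and have not dried.

First, I'll mark flowers on the day they open and stain a run of wild-type ages to find that window in our room. Then I'll pick same-age siliques from all genotypes together, including a mutant with known embryonic leakage if I can borrow one. I must check stage by eye as well, or I could mistake a delay for a defect.

Under the dissecting microscope, I'll ease embryos out with fine forceps, throw away any I injure, and put the others in baskets so I never touch them again. They get one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, then five rinses in plenty of tap water.

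I'll photograph dyed and undyed samples of every genotype and note how many stain and how extensively, tallying malformed ones apart. I need lots, because a true defect might show in only around half. Blue wild type sends me back to staging and forceps technique.

Alongside, I'll give stratified seeds six hours of light and four dark days, flood the plates with the same solution for a minute, and rinse gently. Leaks at both stages would support an embryonic defect, whereas leaks in seedlings alone would suggest later failure.

Cutin analysis and electron microscopy can't replace this, as both can look normal in leaky mutants. My conclusion will be a visual one, limited to a single hydrophilic dye.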